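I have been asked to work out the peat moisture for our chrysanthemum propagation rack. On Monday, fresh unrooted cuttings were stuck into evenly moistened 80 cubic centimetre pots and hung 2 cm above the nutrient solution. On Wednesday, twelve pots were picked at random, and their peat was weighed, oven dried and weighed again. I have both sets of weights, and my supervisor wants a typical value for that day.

These cuttings had no roots just two days before sampling. I would worry about a single average if roots had reached the solution, because even three clinging together can wick a pot to above 70% water while its unconnected neighbours dry. But chrysanthemum cuttings cannot root and cross that gap in two days, so I have no connected pots to separate out. I will divide each pot's grams lost by 80, multiply by 100, and send the mean and standard deviation as Wednesday's percent water by volume.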